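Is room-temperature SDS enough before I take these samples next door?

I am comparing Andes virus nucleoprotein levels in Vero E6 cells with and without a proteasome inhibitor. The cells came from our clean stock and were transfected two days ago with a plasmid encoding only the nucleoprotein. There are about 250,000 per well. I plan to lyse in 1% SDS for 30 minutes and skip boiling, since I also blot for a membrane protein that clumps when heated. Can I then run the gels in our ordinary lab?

Yes, go ahead. Unheated SDS is a concern when cells are infected with hantavirus. Such cells can remain infectious after half an hour in 1% SDS, even though it works well on free virus, so their lysis treatment has to be validated by culturing treated material before anything leaves containment.

Your cells received a plasmid encoding only the nucleoprotein. That protein cannot make infectious hantavirus by itself, so there is none to survive lysis. You can choose the buffer purely for extraction, and SDS suits your blot.

1. Harvest under your normal rules for transfected cells. Remove the medium and rinse with PBS so that serum does not distort the protein measurement.
2. Add about 100 µL of buffered 1% SDS with protease inhibitors to each well. Leave it for your planned 30 minutes at room temperature, since SDS precipitates on ice.
3. Scrape the lysates into labelled tubes. If released DNA makes them stringy, sonicate briefly without letting them warm up, or use a shredder column.
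4. Spin down any debris, keep the supernatants, and carry the closed tubes next door in your usual transport box.
5. Measure protein with a detergent-compatible assay such as BCA before adding reducing agent.
6. Mix equal amounts of protein with reducing sample buffer, leave them for about 20 minutes at room temperature, and load the gel.
7. Transfer, stain for total protein, block, and probe for both targets. Include an empty-vector lane to identify nonspecific bands.
8. Normalise the nucleoprotein signal to total protein, and compare inhibitor with vehicle across independent transfections.

You have no need to change detergent or run a virus outgrowth test for these samples.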